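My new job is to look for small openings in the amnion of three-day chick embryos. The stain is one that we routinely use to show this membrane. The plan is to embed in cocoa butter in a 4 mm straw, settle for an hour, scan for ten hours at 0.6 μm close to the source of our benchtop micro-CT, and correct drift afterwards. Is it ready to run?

Most people would ask whether so thin a membrane takes up enough stain, but ours is already established for it. I am less comfortable that all the precautions come before or after the exposure, with nothing acting during it. An object near a heat source goes on receiving heat however long it rested beforehand. If it is soft enough to buckle, shifting the images later won't straighten it.

The amnion is about as slight a structure as I could put there for ten hours. Very thin layers can lose signal or collapse in unshielded submicron scans, with radiant heat the probable cause. A stretch that faded below my threshold would look exactly like an opening, so the error would manufacture the very thing I am looking for.

The plan needs one more step. Once the butter sets, I will put a few tight layers of reflective Mylar around the straw where the embryo lies, taping them clear of the field. I'll watch a full rotation for contact with the source, then allow the hour's settling. Two views from the same angle, several minutes apart, will tell me whether to try more film or move back, since there is no established number of layers. I expect the butter to look featureless despite its crystals, so I'll begin with a simple threshold and check apparent openings in the wrapped specimens against histology.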